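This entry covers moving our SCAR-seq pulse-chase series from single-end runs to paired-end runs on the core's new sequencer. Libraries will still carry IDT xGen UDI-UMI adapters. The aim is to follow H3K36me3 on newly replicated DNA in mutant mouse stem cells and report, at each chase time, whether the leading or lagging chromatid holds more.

1. Include H4K20me2 from MCM2-2A mouse embryonic stem cells, because it strongly favours the leading strand. Single-end KAPA Hyper Prep libraries with these adapters appear to report the nascent strand's complement, reversing strand assignments. Whether paired-end runs do so is not established.

2. Prepare and process the control exactly like the series, since the sign could depend on which read is counted. Agreement between replicates cannot replace it, as they would all flip together.

3. Calculate (F − R)/(F + R) from forward and reverse mapped signals, adding no correction, so that any reversal stays visible.

4. Plot the control around initiation zones. If it is negative on the left and positive on the right, keep the formula, because flipping would then create an error.

5. If it is mirrored, first try multiplying by −1 for the control and identically handled samples. Do this in one place, because two flips cancel.

6. Replot the control, and name the chromatids at each time point once it shows the leading pattern.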